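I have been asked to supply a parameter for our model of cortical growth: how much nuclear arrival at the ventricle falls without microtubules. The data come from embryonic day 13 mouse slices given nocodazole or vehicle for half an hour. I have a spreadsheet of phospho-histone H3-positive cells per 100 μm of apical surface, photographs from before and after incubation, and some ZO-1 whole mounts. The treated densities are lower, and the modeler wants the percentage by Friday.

Before I hand over a percentage, I need to know whether the denominator moved. Microtubules keep progenitors tall and narrow. Without them, the wall thins and the apical surface can lengthen about 1.2–1.3-fold. That alone takes roughly 20% off the density, which the model would treat as failed migration. Labs have had mixed results here, so I should check our own slices.

1. I will trace the curved apical edge between the same landmarks in each pair of photographs, along the sectioning direction. A fixed-width box would hide any lengthening.
2. I will calculate the expansion factor, s, by dividing the treated after/before length ratio by the vehicle ratio.
3. For every treated slice, I will compute **corrected density = s × 100 × count / traced length in μm**. This matters most. If s were 1.25, a raw density at 80% of control would mean no deficit at all.
4. I will confirm spreading by looking for thinner walls and larger ZO-1 outlines. Mean endfoot area will also tell me whether the tissue spread perpendicular to the cut. If area grew by about s², our fixed-thickness sections need s² in place of s, which could reverse the apparent effect.
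5. I will send raw density, s and corrected density together, with the uncertainty in s carried into the final interval.

Only the difference left after correction deserves a biological explanation. If its interval includes zero, I must say so. Even a clear deficit would only be compatible with impaired migration, because nocodazole can also delay mitotic exit, and a fixed count reflects both arrivals and departures.

On Friday, then, the modeler can have the corrected change in mitotic abundance. I will explain that the arrival parameter itself needs live tracking of nuclei.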